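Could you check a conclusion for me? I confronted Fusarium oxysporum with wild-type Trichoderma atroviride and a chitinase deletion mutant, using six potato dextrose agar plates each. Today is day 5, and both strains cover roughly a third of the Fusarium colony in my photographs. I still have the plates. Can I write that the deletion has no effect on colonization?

Your host is Fusarium, which Trichoderma can enter along the agar, out of the camera's view. Matching coverage could also conceal different densities, so hold that conclusion. Harvest each entire Fusarium colony, including its overgrowth and underside, but no Trichoderma beyond its edge. Weigh it, homogenize it and extract a weighed portion. Count a single-copy target retained in both strains by absolute qPCR, using Trichoderma-specific primers and a standard curve. Multiply copies per reaction by dilution factor, elution/template volume and harvest/extracted mass, then compare log10 totals with plates as replicates.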